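A reptile parasitologist would naturally take a clean sequence trace to mean a single infection. Yet one primer pair designed for the blood parasite Hepatozoon prefers its relatives when both are present, so the intended target goes unseen.

Genome researchers have a similar problem. In bacteria with extreme GC content, assemblies built on short reads can omit whole gene clusters despite abundant data, possibly because of biased libraries or collapsed repeats. In both fields, a convincing result hides what the method lost.

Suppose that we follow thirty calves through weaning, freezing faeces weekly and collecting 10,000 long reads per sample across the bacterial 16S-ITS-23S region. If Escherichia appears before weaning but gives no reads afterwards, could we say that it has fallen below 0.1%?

That claim treats the output as a fair sample of the input. When some ingredients are recovered poorly, they shrink from view and the rest swell. Escherichia could be in the position of the hidden parasite or missing cluster, and we would announce a collapse that never occurred.

This kind of profiling can return nothing for a genus at 10% or more, even while finding it in other samples. Nobody knows why. Neither 10,000 reads nor the earlier positives can therefore set an upper limit.

Not every laboratory sees such losses, so check. Run the same DNA through short-read 16S sequencing, with known positives and extraction blanks. A signal clearly above the blanks overturns the zero. Otherwise, claim only the limit validated for that second assay.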